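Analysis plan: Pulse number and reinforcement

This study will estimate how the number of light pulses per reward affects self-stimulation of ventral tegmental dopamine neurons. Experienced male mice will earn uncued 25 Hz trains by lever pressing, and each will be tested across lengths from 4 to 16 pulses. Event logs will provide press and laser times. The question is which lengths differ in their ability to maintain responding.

**Schedule.** Once responding is stable with immediate re-arming, every train will be followed by a 1 s lockout, measured from its end. Without this unrewarded interval, mice press at comparable rates for 4, 8 and 16 pulses, probably owing to a limit on response speed. With it, responding declines for the shorter trains and remains high for the longest. Matching baseline rates will therefore not be interpreted as equal reinforcement.

**Outcome.** We will analyze press rate outside stimulation. Reward counts are unsuitable because the schedule restricts them. Conditions that all reach floor will not be ordered.

**Validation.** Outcomes vary from one laboratory to another. A counterbalanced, within-animal pilot will therefore cross the shortest and longest trains with 0 and 1 s lockouts. A difference that emerges or enlarges at 1 s will indicate concealment by immediate re-arming. The pilot will include random ratios averaging 5–10 presses, for which the supporting evidence concerns frequency in rats rather than train length.

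**Reporting.** Longer trains may also evoke presses directly, so differences will be described as differences in sustained pressing. We will fix the final lockout after the pilot and apply it to every length.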